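How blocked is a blocked pathway? Retina researchers use three drugs to stop signals from rods and cones, yet some output neurons still respond when the light changes. One class of receptor probably escapes full inhibition. The suggested remedy is to add a fourth drug aimed at that class and then verify the block.

Protein biochemists face something similar with GDF15, which matures by being cut. Mutating the cutting site restricts maturation in some cell lines, but another still releases a product of mature size, possibly using a neighbouring site. In each case, a standard intervention leaves part of the process running.

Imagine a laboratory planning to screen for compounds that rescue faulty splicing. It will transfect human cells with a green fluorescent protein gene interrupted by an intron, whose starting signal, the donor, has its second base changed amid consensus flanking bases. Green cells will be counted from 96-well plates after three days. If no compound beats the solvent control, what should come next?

Before buying more compounds, ask whether the defect is as complete as assumed, because a process that is merely impaired may already fill a sensitive assay's range. The lone substitution resembles the three drugs or the altered cutting site. Here the escape probably comes from ideal flanks, which help the splicing machinery bind, and from many gene copies per cell. Solvent wells would already be green, and useful compounds could be rejected for lack of room to show an improvement.

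Although the donor's two bases are called invariant, changing either alone in such a reporter leaves a substantial fluorescent population. As in the retina, the block needs reinforcing, in this case by changing the other base or a flank. Build several of these two-hit versions, and test them untreated beside the intact reporter, with a transfection marker. Rescreen with those that read at background, recording brightness too, and establish in a small pilot whether any can be chemically rescued.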